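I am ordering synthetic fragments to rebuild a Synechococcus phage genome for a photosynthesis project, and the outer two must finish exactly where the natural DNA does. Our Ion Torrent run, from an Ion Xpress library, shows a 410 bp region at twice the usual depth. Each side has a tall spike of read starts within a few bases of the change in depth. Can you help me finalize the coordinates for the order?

Before ordering, fix both ends by run-off Sanger sequencing of virion DNA. Place outward-facing primers within the repeat, 150–250 bp from each spike, and read well beyond it. Where the trace drops by about half, take the base preceding the extra, untemplated A.

Spikes only mark where library fragments stop. Missing terminal DNA displaces spike and depth change alike, so your construct could lack around 75 bp at one end even if the other is perfect. That size is thinly supported, so do not simply pad the design. Until confirmation, 410 bp is a likely minimum.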